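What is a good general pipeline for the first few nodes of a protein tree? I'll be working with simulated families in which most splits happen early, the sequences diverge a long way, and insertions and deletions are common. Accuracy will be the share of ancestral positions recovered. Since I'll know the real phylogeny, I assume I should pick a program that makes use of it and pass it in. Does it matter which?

It matters a good deal, because aligners respond differently to the correct guide tree in those families. With PAGAN and Clustal Omega, it worsens ancestors near the root and improves almost all the rest. Withhold it for your first few nodes, and supply it only when you want others. With PRANK, it helps throughout, by around ten percentage points near the root, so always pass it in. MUSCLE hardly responds either way.

The best deep ancestors actually come from MAFFT L-INS-i and E-INS-i, which outperform both phylogeny-aware programs, PRANK and PAGAN. Even so, expect only about four fifths of near-root positions to be right. Stay away from default FSA, whose stretched alignments give ancestors many residues that were never there.

Withholding the tree applies only to alignment, and you still use it to infer the ancestors. For your pipeline, run L-INS-i on single-domain families and E-INS-i on multidomain ones. Then send the unedited output and your phylogeny to FastML for marginal reconstruction, with maximum-likelihood indels and the nongap probability threshold at 0.50.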